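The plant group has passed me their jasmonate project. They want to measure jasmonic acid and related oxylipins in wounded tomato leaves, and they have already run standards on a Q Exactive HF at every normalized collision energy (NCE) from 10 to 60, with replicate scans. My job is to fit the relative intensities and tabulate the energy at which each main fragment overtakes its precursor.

A quick fit through everything could give me crossover energies that the measurements never supported. On this instrument, lipid mediator intensities often hold steady from NCE 10 to about 18. A smooth function can draw a slope through that shelf and distort the real decline next to it.

I don't know that plant oxylipins share the same boundary, so I'll overlay the replicates at 10, 18 and 20 for each standard. Agreement between the first two, followed by a change at 20, puts the edge near 18. Agreement among all three sends me higher, while a difference between 10 and 18 means some lower points are informative.

Then I'll drop the points below each edge, fit the ions separately and look for trends in the residuals at both ends. Only crossings above the edge go into my table. Wherever the fragment is already ahead on the shelf, I'll write "unresolved" and won't extrapolate. For future standards, I'll ask for one setting inside a confirmed shelf and close spacing just past it.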